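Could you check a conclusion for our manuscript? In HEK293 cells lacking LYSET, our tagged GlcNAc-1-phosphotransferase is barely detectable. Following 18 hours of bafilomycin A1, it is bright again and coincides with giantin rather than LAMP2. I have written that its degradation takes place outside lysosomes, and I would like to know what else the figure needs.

That sentence goes beyond your evidence. Eighteen hours of bafilomycin may strand the enzyme in the Golgi before it can reach lysosomes.

Omit the drug and isolate lysosomes from four cultures: parental and knockout, each either untreated or given E64d, leupeptin and pepstatin A for 24 hours. Confirm fraction purity, then measure precursor, mature enzyme and fragments relative to LAMP2 on long blot exposures. Stubs can appear there despite absent staining. Untreated knockout lysosomes may digest nearly everything they receive, so the inhibitor lanes are essential, although even empty ones cannot prove your claim.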